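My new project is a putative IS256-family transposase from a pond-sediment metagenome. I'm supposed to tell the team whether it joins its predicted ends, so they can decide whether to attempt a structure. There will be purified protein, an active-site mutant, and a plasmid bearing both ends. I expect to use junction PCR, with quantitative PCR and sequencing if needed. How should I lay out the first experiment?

I shouldn't stake the project on supercoiled plasmid alone. Its relative ISCth4 looks inactive on that substrate in vitro, yet joins ends when the same donor is linear. I can't assume my protein behaves likewise, but it is worth checking immediately.

I'll cut one portion once, avoiding the ends, flanks and amplicon, relax another with topoisomerase, and leave a third supercoiled. After identical cleanup and a gel check, I'll react equal amounts, each with a mutant control. Linear one-end donor with active protein gives me another negative. Once the reactions are stopped, I'll linearize the circles, amplify with outward-facing primers, sequence the candidate junctions and compare verified products by quantitative PCR.

Enough product from supercoiled donor means I keep it. If only relaxed and linear succeed, either will do, and supercoiling is implicated without my knowing how it interferes. Success with linear alone points to opening the circle, so I'd always cut. If all three fail, I'll test the PCR and integration activity with synthetic junctions before reporting back.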